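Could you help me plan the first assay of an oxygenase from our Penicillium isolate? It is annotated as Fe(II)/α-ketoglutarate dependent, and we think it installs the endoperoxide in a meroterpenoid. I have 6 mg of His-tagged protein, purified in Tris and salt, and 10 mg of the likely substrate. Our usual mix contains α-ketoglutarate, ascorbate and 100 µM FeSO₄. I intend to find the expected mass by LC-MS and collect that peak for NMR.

Leave the FeSO₄ out of your main reaction and rely on the iron that copurified with the protein. Free Fe(II), kept reduced by ascorbate, can open an endoperoxide and rearrange it without changing its mass, so you could collect the wrong compound.

Combine 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Prepare three companion tubes, one with 100 µM FeSO₄, one with 1 mM EDTA and one lacking α-ketoglutarate. Incubate at 30 °C for 2.5 hours, sampling earlier too, and quench without acid.

Compare retention times at gains of 31.990 and 47.985 Da. If iron replaces one peak with another of equal mass, suspect the newcomer and scale up without iron. Evidence for this artifact in enzyme assays is limited, so check whether Fe(II) and ascorbate alone convert your isolated product. Support the NMR with hydrogenolysis, which should add 2.016 Da.

If the unsupplemented protein is inactive, load it with iron and desalt it. If both conditions give the same products, keep your usual mix.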